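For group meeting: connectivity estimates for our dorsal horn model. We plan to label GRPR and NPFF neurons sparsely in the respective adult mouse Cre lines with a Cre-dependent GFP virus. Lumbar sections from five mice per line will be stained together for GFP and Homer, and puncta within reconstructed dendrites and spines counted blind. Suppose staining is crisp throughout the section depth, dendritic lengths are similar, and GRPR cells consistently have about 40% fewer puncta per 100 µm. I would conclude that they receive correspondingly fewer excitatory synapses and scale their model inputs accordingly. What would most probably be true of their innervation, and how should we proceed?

What has to happen for a synapse to enter this count? Its cell must be labelled, its spine must fill with GFP, and it must hold enough Homer to be seen.

Could handling explain the gap? I doubt it. Shared staining, good penetration and blind counting remove the obvious biases. Similar dendritic lengths mean that a larger tree is not making up for lower density. The virus may favour certain cells, but I see no particular reason for it to pick poorly innervated ones in one line. Thin spines can be missed, though both lines use the same fill.

What about Homer itself? It is a good general marker of excitatory synapses in the dorsal horn. But it is a scaffold made by the receiving cell, and scaffold composition varies between neuron types. That is the very thing being compared. If GRPR cells put little Homer into some synapses, those would drop out in every mouse. Bright puncta on neighbouring cells would keep the staining looking crisp.

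Does the anatomy favour either reading? Both populations include many vertical cells, and GRPR cells tend to be richly spiny. Most spines carry an excitatory synapse. A 40% shortfall on such dendrites makes me suspect the marker. It also suggests a test, since uncounted synapses should leave Homer-negative spines that still face glutamatergic boutons.

I therefore expect that GRPR cells receive more excitatory synapses than Homer shows, possibly as many as NPFF cells. I put that at somewhat better than even, and a real deficit remains possible. Hold off on scaling the model. In spare sections from both lines, add an independent postsynaptic marker, such as PSD-95 with suitable antigen retrieval, and count puncta apposed to VGLUT1 or VGLUT2 boutons, with or without Homer. Reduce the GRPR input number only by the gap that remains.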